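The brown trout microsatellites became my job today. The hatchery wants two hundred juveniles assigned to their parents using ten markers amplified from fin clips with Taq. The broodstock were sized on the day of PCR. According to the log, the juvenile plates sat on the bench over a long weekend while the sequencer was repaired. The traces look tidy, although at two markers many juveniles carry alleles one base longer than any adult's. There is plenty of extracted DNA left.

A quick assignment would exclude true parents on the strength of alleles that may have formed in the plate. Taq can follow its normal A-tail with a second untemplated base, moving a peak from N to N+1. At a vulnerable marker, a few days at room temperature can move nearly all of it, so tidy traces prove nothing. Refrigeration would only have slowed this, and reinjecting with new formamide and heat cannot reverse it. Here is what I will do.

1. I will reamplify the juveniles alongside a few adults and size a portion straight away. If the unfamiliar alleles drop back by one base, the old calls go.

2. I will put the remainder at −20°C the moment the program finishes, which is the main protection. Plates that must travel will get EDTA to about 3 mM. It has to tie up the magnesium, so 1 mM will not do. Three volumes of formamide is another option. I would recheck storage much beyond a week.

3. I will trim the polymerase and final extension to what just eliminates N−1. Pushing tailing harder also feeds N+1.

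4. I will check whether the unlabeled primers have tails meant to promote adenylation, and try removing any at those two markers. The 5′ base matters too, in the order G ≥ A > C > T, but cannot by itself identify the affected markers.

5. I will recreate the weekend with paired aliquots, one untreated and one stabilized. For each marker, conversion is the N+1 height divided by the summed heights of N and N+1, so a peak one third as tall as N means 25% conversion. Growth in the untreated tube alone would implicate the enzyme.

The evidence for these rates is narrow, and our primers and mix may behave differently. I will assign parents from the fresh genotypes.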